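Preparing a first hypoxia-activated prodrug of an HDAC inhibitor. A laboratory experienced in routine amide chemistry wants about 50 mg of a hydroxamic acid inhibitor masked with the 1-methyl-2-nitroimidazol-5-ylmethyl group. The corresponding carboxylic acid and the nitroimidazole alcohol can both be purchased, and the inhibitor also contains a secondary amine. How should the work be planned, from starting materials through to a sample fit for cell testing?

I'd make the Boc-protected hydroxamic acid, alkylate it with the chloromethyl nitroimidazole and deprotect last. Alkoxyamine coupling suits other masks, but this O-substituted hydroxylamine is unstable. Start with about 500 mg of alcohol and 300 mg of acid, piloting each step on 20 mg, since yields may vary with your scaffold.

Protect the secondary amine, and any indole NH, with Boc anhydride so that they cannot be alkylated. Activate the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for an hour, then add hydroxylamine hydrochloride (2 equivalents) and stir overnight. Separately, convert the alcohol to its chloride with methanesulfonyl chloride (1.5 equivalents) in pyridine, handling the product as a potent alkylator.

Deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride and stir overnight at room temperature. Start with 1.0 to 1.1 equivalents of each to limit dialkylation, and purify here. Sodium hydride in DMF can run away, so keep batches small and never heat them. Remove Boc with 10 to 20% TFA in DCM, adding triisopropylsilane and stopping as soon as LC-MS shows completion. Throughout, avoid hydrogenation, excess strong base, heat and bright light.

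Finish by reverse-phase HPLC, freeze-dry, and confirm identity by NMR and HRMS, counting the counterion in your stock calculations. Mass cannot distinguish N- from O-alkylation, so look for the oxygen-bound methylene carbon around 65 to 70 ppm. Aim for over 95% purity and ideally under 0.1% free inhibitor, since traces of potent parent can hide hypoxic selectivity. Before cell testing, check stability in medium and release with nitroreductase and NADH under nitrogen.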